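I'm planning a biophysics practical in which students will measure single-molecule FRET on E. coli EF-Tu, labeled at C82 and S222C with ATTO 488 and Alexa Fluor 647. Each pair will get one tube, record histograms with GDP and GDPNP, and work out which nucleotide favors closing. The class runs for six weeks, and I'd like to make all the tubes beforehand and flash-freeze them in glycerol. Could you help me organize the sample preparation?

A FRET histogram reports how close the dyes are, whatever brought them together. Your students could therefore take any high-FRET peak for closed EF-Tu. There are informal indications that freezing and thawing this construct adds such a peak, at about 0.9 to 1, erratically and in spite of flash-freezing in glycerol. It could blur the very contrast you want to teach.

Plan on freshly labeled, unfrozen protein. Save its GDP histogram, which should be dominated by the open state with no separate peak above about 0.9.

If weekly labeling is too costly, test storage before term. Measure a batch fresh in GDP, then compare the fraction above 0.9 in several thawed tubes and in equally old unfrozen portions, with and without glycerol. A rise only after thawing rules out freezing. A rise in unfrozen portions calls for shorter storage, or a different buffer if only those with glycerol change.

Why would thawing do this? Nobody has established the cause, or whether storage time or glycerol plays a part.

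Hand out a thawed tube only after its GDP histogram matches your fresh one, and otherwise label anew.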